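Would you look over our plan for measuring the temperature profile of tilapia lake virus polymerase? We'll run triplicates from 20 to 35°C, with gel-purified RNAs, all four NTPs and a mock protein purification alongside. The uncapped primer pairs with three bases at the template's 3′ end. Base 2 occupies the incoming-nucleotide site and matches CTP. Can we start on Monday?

Most people would ask about a contaminating polymerase, but your mock purification will check for that.

I'm more concerned that two reagents are headed for the same slot. When only one can have it, the better fit can shut out the one you care about. Peptide searches suffer from this: a wrong candidate of the right mass can win a spectrum, and the true peptide goes unreported.

In your reaction the slot is +1, the incoming-nucleotide site, and the likely winner is CTP. Base 3 is sequestered by the protein, so your primer cannot settle properly. Such a primer extends weakly with ATP and UTP, then gives no detectable product when CTP joins them. Competition is the probable explanation, although it hasn't been measured directly. You risk blank gels that say nothing about temperature.

Please change the primer first. Its overlap should follow the template's placement in the enzyme, even at the expense of duplex stability, which here means two matches ending opposite base 2. At one temperature, test ATP plus UTP, then those with CTP, then all four. Include a no-primer lane, remembering that CTP can bind without producing any visible RNA, and a dinucleotide matching bases 1 and 2 to verify activity. Start the series once the new primer works in the full mix.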